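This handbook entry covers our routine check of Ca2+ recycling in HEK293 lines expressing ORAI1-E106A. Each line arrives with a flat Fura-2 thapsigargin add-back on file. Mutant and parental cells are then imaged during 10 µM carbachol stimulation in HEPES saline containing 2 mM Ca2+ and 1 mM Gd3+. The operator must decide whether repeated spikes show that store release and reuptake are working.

With a pore mutant alone, undetected influx may sustain spiking. This bath's 1 mM Gd3+ blocks both entry and extrusion, so the ordinary interpretation holds.

1. Select cells expressing the construct, because nonexpressing neighbors say nothing about its effects.
2. Count spikes that return to baseline, because repeated cycles require both release and reuptake.
3. Compare response fractions and frequency with parental cells by coverslip, since cells sharing a coverslip are not independent.
4. Record sustained oscillations as working internal recycling. No further entry control is needed, because the bath already provides the block.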